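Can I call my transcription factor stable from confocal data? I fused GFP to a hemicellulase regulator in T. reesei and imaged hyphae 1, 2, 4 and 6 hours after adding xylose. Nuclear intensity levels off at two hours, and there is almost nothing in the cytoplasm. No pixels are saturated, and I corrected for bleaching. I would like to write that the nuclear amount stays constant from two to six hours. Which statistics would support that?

**Best answer:** No statistical test on those images can support that sentence. GFP resists proteolysis and may go on shining after your regulator has been degraded. Free GFP also seems to cross nuclear pores poorly in T. reesei, so it need not appear in the cytoplasm. Your plateau could conceal a decline.

The deciding experiment is an anti-GFP Western blot matched to your imaging times.

1. Test N- and C-terminal fusions for complementation of the deletion strain, since the wrong end can compromise function and brightness.
2. Repeat the induction. At every time point, take images and immediately freeze mycelium from that culture. Extract cold with protease inhibitors.
3. Load equal protein, about 20 µg per lane. Keep the whole range from the fusion down to free GFP, about 27 kDa, on the membrane.
4. Run an untagged strain, a much smaller load of a GFP-only strain, and a stable fusion processed alongside to flag breakdown during extraction. Image the GFP-only strain to see whether GFP equilibrates between nucleus and cytoplasm.
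5. Using unsaturated bands, calculate the loading-normalized full-length signal and **intact fraction = full-length signal / sum of all GFP-specific bands**.
6. If the fraction stays high, your intensities are a reasonable proxy. If it drops, use the full-length band for abundance. A specifically nuclear amount then requires blots of nuclear fractions.

Compare the outcome with target-gene transcripts. To test stability directly, add cycloheximide, starting around 50 µM, and see whether the full-length band fades faster than the fluorescence. Early images can err in the opposite direction because GFP takes roughly 30 minutes to mature.

The evidence for this effect is qualitative, and some fusions remain intact, so there is no correction factor to borrow. Until you have tested yours, write: "Nuclear GFP fluorescence persisted; the amount of intact regulator was not determined and may have fallen."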